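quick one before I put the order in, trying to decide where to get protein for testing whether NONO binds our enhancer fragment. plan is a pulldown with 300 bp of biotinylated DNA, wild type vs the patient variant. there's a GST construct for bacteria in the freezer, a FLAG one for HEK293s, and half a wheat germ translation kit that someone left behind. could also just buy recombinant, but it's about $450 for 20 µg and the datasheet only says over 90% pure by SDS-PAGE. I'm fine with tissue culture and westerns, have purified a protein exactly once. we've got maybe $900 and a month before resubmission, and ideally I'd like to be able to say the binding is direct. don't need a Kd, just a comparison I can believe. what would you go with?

I'd buy the recombinant, provided it's full length, supplied nondenatured and in stock, and use FLAG-NONO from HEK293s as supporting evidence. Purified protein lets you argue for direct binding, whereas HEK material brings along partners such as SFPQ. With a western readout, 20 µg is plenty.

1. Ask for the expression host, tag and A260/280 before ordering. Prefer E. coli, a small tag and a ratio near 0.6, since bound RNA can mask binding even in protein that looks pure by SDS-PAGE.
2. Start with 1 to 2 pmol DNA on 10 to 20 µl magnetic streptavidin beads and 30, 100 and 300 ng protein. Bind for an hour at 4°C in 200 µl buffer with 100 to 150 mM KCl, 0.05% NP-40, 0.1 mg/ml BSA and 0.5 µg poly(dI-dC), then wash three times.
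3. Compare wild type, variant, unrelated 300 bp DNA and bare beads in three independent experiments, checking equal DNA loading. The unrelated fragment matters because NONO can bind DNA ends. Include GST alone if that's the tag.
4. Transfect the HEK293s now and repeat the comparison with nuclear extract.

If binding is weak, compare mock-treated protein with some pretreated with DNase-free RNase A, keeping the dose low because it can bind DNA itself. Before believing a negative, check that treated NONO stays soluble after spinning and shows no RNA on a stained gel.

If delivery exceeds two weeks, purify FLAG-NONO with nuclease treatment and high salt washes, and soften the directness claim. I'd skip the GST prep, since full-length NONO tends to aggregate, and the wheat germ kit, which is still an extract.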